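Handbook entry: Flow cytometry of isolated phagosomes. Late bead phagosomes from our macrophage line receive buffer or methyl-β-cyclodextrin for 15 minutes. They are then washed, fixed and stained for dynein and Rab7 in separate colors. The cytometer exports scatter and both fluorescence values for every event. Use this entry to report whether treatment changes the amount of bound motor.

Each single-bead event is already one organelle, so no reference protein is needed.

1. Gate singlets by scatter, because a Rab7 gate could exclude treated phagosomes.
2. Compare each background-subtracted channel with its control separately. Cholesterol extraction can halve Rab7 and flotillin while sparing dynein, falsely doubling dynein/Rab7.
3. Examine rims by confocal microscopy. Dynein can disperse and transport can fail without any change in total fluorescence.
4. Verify retention on a blot loaded with equal bead numbers, since laboratories report mixed outcomes.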